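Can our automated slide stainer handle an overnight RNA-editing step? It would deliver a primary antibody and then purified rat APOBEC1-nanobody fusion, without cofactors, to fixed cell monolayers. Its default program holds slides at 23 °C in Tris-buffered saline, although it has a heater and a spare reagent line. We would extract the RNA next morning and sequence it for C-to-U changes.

Yes, but change the program. Such fusions can lose all Sanger-detectable editing at 75 mM NaCl or 25 °C, so your defaults could make good enzyme appear inactive. After washing, flush twice with buffer containing about 20 mM NaCl, then hold the slides in it overnight at 37 °C, protected from drying. Don't assume that chilled saline halts editing completely. Findings vary between labs, so include slides at 75 and 150 mM, a 25 °C slide and one without enzyme. Use the warm, low-salt program unless those show that another setting works.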